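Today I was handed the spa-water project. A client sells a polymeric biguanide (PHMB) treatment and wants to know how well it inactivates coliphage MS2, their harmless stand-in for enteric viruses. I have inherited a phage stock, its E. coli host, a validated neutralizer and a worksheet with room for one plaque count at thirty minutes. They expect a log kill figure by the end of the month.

What would a missing plaque mean here? PHMB can pull intact phages together, and ten in a cluster would plate as one. I could report a log of kill with nothing dead. The neutralizer control is no protection, since its phage never encounters active product. The evidence is thin and qualitative, from dairy phages and a coliphage, so I must check this system myself.

Above all, I need several times and several dilutions. I will start with at least 10⁷ PFU/mL, use several doses including the label's, and add organic soil resembling used spa water. That gets three independent runs with water controls. I will sample beforehand and at 2, 10, 20 and 30 minutes, straight into neutralizer at 1 in 50, mixing and holding every tube alike.

Clusters may come apart when diluted, so I will plate every tenfold step beyond where I expect plaques to vanish. Each step gets its own titer: plaques × 50 ÷ (mL plated × dilution).

Then I have two questions. Do neighboring dilutions agree? With equal volumes and N plaques between them, the weaker should have N/11, with standard deviation 0.29√N. For a total of 110, that means about 10, give or take 3. And does the titer ever rebound beyond the water control's scatter?

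If either check keeps failing, I will write that inactivation is not quantifiable and aggregation is suspected, without averaging or choosing a favorite plate. The highest well-supported thirty-minute titer becomes minimum survival, which may itself rule out four logs. I have no validated way to disperse clumps.

If both pass, I will report log₁₀(control ÷ treated) as PFU reduction only, since stable clusters could slip through. Claiming kill needs electron micrographs showing damaged particles beside untreated ones. An unchanged protein gel would settle nothing, and any broader claim needs more phages.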